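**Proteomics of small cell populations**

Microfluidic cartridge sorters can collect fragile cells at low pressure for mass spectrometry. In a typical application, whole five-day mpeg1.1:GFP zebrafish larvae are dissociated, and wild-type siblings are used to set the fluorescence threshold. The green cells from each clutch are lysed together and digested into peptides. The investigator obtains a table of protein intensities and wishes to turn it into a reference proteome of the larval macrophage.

Several larval cell types express *mpeg1.1* besides macrophages, including metaphocytes, neutrophils, and dendritic-like and NK-like cells. No sorter can remove them by rejecting background fluorescence, so their proteins enter the lysate. Require separate evidence of identity. Add a red *mfap4* reporter, collect cells with both colors, and exclude labeled neutrophils where possible. Because this combination needs validation, count residual cell types in an aliquot by single-cell sequencing, particularly *flt3*-positive dendritic-like cells. Without such evidence, call the result a proteome of mpeg1.1-positive cells.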